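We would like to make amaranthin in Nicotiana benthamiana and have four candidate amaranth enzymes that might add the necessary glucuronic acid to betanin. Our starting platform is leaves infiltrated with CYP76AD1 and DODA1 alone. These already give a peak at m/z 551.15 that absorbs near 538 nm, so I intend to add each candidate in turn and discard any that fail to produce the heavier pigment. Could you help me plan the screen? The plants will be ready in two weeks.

Add a 5-O-glucosyltransferase to your platform and verify the substrate before discarding any candidate. Your present peak is probably gomphrenin I. With only those two genes, sugar attachment is left to the host, which seems to use position 6 of betanidin, while amaranthin requires the 5-O-glucoside, betanin. The two are indistinguishable by mass and both absorb near 538 nm. A good candidate could therefore fail simply because it has almost no betanin to act on.

1. While the plants grow, secure a gomphrenin I standard, which can be isolated from Gomphrena globosa flowers, and beetroot extract to locate betanin and isobetanin. You need both to make a positive assignment.

2. Set up untreated tissue, your existing pair, and the pair plus a cyclo-DOPA or betanidin 5-O-glucosyltransferase. Take several leaves and harvest dates to allow for shifting product ratios.

3. Keep frozen, ground samples on ice and add 50% methanol containing 1 mM ascorbic acid and 0.5% formic acid, at 10 microliters for every milligram.

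4. Check that the standards give distinct peaks on C18. A suitable first attempt is 2–22% acetonitrile over 20 minutes in 0.1% aqueous formic acid.

5. Compare retention times in the m/z 551.1 traces. Watch 389.1 for betanidin, remembering that a signal coinciding with 551 is likely a fragment. Then co-inject the extract with one standard at a time, looking for a single enlarged peak.

6. Screen your four enzymes in the background confirmed to contain betanin, keeping a control with no candidate. This should be the three-gene combination, which ought to give much more pigment and essentially no gomphrenin I. Confirm any heavier product against an amaranthin reference, since it too could have isomers.

The case for gomphrenin I in two-gene leaves is not yet extensive, and the host enzyme has not been pinned down. Step 5 will tell you whether it holds in your plants.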